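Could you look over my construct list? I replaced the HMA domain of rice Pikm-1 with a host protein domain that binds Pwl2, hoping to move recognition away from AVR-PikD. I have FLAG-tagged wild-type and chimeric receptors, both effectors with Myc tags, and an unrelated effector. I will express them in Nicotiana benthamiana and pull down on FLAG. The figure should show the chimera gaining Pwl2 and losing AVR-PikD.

Add one construct before you infiltrate: Pikm-1 with the HMA deleted and its flanking domains joined. Your chimera keeps most of Pikm-1, and AVR-PikD can come down through those parts without binding the new domain or triggering anything. A successful switch could therefore give two bands. Your unrelated effector only checks general stickiness.

1. Balance effector levels on pilot input blots, then run all three receptors against both effectors together.
2. Test each effector against the purified replacement domain by calorimetry or analytical gel filtration.
3. Score cell death with the Pik-2 helper, including no-effector and no-helper spots. If the chimera is autoactive, try another helper allele.
4. Check the Pwl2 interaction against a stable control protein confirmed not to bind in vitro.

Let cell death decide whether specificity has switched. An AVR-PikD band that survives the deletion, with no binding to the new domain and no response from the chimera, indicates unproductive association elsewhere. A gained Pwl2 band with binding and cell death supports new recognition.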